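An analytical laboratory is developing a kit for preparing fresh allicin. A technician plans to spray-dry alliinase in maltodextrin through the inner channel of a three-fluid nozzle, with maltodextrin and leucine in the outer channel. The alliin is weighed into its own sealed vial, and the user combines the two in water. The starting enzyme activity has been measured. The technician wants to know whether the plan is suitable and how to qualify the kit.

**1. Which step matters most in qualifying this kit?**

Dry the enzyme as planned and measure how much activity survives. Start with 3% maltodextrin in each feed, flows of 2.5 mL/min each, a 120 °C inlet, and an outlet no warmer than 50 °C. Dissolve a weighed portion and compare its initial reaction rate with that of undried enzyme at the same enzyme loading. Alliinase should keep nearly all its activity in this carrier under mild conditions. If it does not, check the outlet temperature and how long the feed stood before spraying.

**2. Is there any reason to move the enzyme to the outer channel?**

There is none here. That move matters when alliin and alliinase are sprayed into the same droplets. Alliin then probably diffuses into the slowly drying core and reacts with any enzyme there, wasting a fifth or more of the potential allicin. Such a powder calls for alliin inside and enzyme outside. In this kit, the alliin sits in its own vial and never enters the dryer. Neither leucine nor maltodextrin is a substrate, so the enzyme has nothing to consume and can stay in the core.

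**3. How should the finished kit be assembled and checked?**

Supply about one part enzyme to ten parts alliin by mass, correcting for the measured activity. Combine them in water, leave them for an hour, and assay allicin. Because two alliin molecules yield one allicin, the upper limit is 0.46 mg per mg of alliin. Run the same alliin with undried enzyme as a practical reference. If the kit reads low, add fresh enzyme to it. Recovery means the kit needs more active enzyme, while no recovery directs attention to the amount or condition of the alliin. Keep both vials sealed and dry, and repeat the assay during storage to establish shelf life.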